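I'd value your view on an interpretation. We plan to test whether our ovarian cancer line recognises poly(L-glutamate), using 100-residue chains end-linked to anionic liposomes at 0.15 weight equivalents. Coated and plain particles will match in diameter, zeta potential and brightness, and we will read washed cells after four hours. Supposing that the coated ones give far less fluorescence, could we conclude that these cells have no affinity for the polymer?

A reviewer might blame extra electrostatic repulsion, but your matched zeta potentials argue against that.

The difficulty is that you would be judging a substance from a single presentation of it. Binding through many weak contacts depends on geometry. Chains lying along a surface are thought to make those contacts together, while densely planted ones probably fend off the cell.

Your particles are of the second kind. In one ovarian line they associate about tenfold less than bare liposomes, yet those very cells favour poly(L-glutamate) adsorbed over a polycation about tenfold. You could therefore abandon a useful polymer. Nor could you condemn grafting generally, given that lipid-anchored hyaluronan can boost uptake by CD44-rich liver cancer cells.

You could conclude only that this graft reduces association in your line. To learn whether the polymer can target it, add liposomes layered with poly(L-arginine) and then poly(L-glutamate). Test all three at 1 µg/mL, subtract autofluorescence, and report each format separately as a brightness-corrected ratio to bare.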